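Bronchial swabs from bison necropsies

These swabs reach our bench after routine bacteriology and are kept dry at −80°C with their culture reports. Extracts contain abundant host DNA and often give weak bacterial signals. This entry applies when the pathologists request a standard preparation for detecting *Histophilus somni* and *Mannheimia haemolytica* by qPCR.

1. Incubate known positives and negatives individually in aerated brain heart infusion with 1% glucose at 35°C. Swab-borne *H. somni* can grow without its customary CO₂ and supplements.
2. Run species-specific qPCR at zero and every two hours from 8 to at least 16, because total 16S can plateau while targets still rise.
3. Graph each species by culture status, because negatives mask uncommon positives.
4. Adopt the hour when targets are jointly highest in positives. Start by expecting 14 hours, but follow your curves, since that estimate is provisional and comes from cattle.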